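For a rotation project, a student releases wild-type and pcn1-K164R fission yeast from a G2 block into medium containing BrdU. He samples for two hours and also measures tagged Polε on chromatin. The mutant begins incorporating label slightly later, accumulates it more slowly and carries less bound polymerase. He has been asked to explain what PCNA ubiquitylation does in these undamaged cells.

**1. What can he conclude so far?**

He can conclude that K164R compromises replication and is probably hypomorphic, meaning partly functional. Two strains cannot separate the absence of a modification from an intrinsically poorer protein.

**2. How should he assign his three observations?**

He should add rad18Δ (no ubiquitin ligase), pli1Δ (no SUMO ligase) and rad18Δ K164R. Ubiquitylation explains a defect only if rad18Δ shares it with K164R and the double is no worse. Late entry should pass. Slow progression should fail, since rad18Δ is nearly normal in bulk. Reduced Polε should also fail, since neither deletion detectably lowers it. Those two are then allele effects. Evidence across labs is inconsistent, so these expectations need checking at the bench.

**3. Where else should he look for ubiquitylation's contribution?**

He should compare BrdU sequencing profiles of rad18Δ and wild type at 25%, 50% and 75% of each strain's final dot-blot signal. Matching progress removes the entry delay and should expose lagging late regions between origins. Less PCNA on late S-phase chromatin and more S1-sensitive gaps would corroborate this.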